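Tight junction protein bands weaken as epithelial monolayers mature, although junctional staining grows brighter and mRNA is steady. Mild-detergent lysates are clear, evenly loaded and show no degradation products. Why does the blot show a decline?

Most likely you are discarding the protein with the pellet. As junctions mature, occludin, claudins and ZO-1 join complexes that resist Triton or NP-40. The cleared lysate then contains less, even while junctional staining brightens. Even loading would not reveal this selective loss.

To check, extract early and mature monolayers as usual, dissolve each pellet in 2% SDS, and blot equal cell equivalents of supernatant and pellet. Include parallel wells lysed directly in SDS.

- If signal shifts into the pellet and the total holds or rises, extraction explains it. For future totals, scrape directly into hot 1 to 2% SDS, sonicate, and measure protein by BCA before adding reductant. RIPA can still leave some behind.
- If the SDS total also falls, look for smears or slower bands, since occludin becomes more phosphorylated at junctions. Quantify all its forms, and try an antibody to another epitope.
- If the decline persists, it may be real. Protein concentrated at junctions can look brighter despite a lower total, and steady mRNA does not exclude faster turnover.

Heat claudin and occludin samples at 70°C for 10 minutes, as boiling can aggregate membrane proteins. Keep the pellet data too, because the insoluble proportion is a useful readout of junction maturation.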